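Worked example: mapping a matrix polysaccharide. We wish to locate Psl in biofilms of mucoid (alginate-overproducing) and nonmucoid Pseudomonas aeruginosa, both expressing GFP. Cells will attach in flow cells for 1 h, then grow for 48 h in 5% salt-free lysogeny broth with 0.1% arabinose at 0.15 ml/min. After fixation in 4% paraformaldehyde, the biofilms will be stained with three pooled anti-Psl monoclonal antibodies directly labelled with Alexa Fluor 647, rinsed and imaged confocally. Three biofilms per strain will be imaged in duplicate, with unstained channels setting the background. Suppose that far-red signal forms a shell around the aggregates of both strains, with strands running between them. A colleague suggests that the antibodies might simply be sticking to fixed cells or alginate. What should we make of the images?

Immunostaining was developed largely on thin cells and sections, where the target survives fixation, the antibody can reach it, and unbound antibody washes out. Your biofilms should meet the first condition. Paraformaldehyde reacts mainly with amines, so it should leave the epitopes of a neutral polysaccharide like Psl largely intact.

Your colleague is questioning the washing out, and unstained channels can't settle that, since they only measure autofluorescence. But to explain these images, sticking would have to supply most of the signal in both strains. Alginate is a poor candidate, because the nonmucoid strain makes little of it and shows the same pattern. It is also negatively charged, as is Alexa Fluor 647, so the dye gives it no added attraction. Sticking to fixed cells should follow the GFP-positive bodies, including exposed single cells, and would not readily produce strands across the gaps between aggregates. Some background on other matrix material is possible, but there is no particular reason to expect it to dominate with directly labelled monoclonals after rinsing. Shells and connecting fibres also fit Psl's role as an adhesive scaffold.

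Access is the condition that a biofilm meets least well. IgG can enter dense aggregates slowly and be captured by the first antigen it meets, so the centres may be understained. That limits what you can say about dark interiors, but it doesn't undermine the signal you do see.

I would read the images as showing Psl around the aggregates and in strands between them, in both mucoid and nonmucoid biofilms. Nonspecific sticking is an unlikely explanation. Describe the signal as antibody-accessible Psl, without claiming that the cores lack it. A Psl-deficient strain or a matched labelled isotype antibody would give your colleague direct confirmation, and I would expect either to show little staining.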